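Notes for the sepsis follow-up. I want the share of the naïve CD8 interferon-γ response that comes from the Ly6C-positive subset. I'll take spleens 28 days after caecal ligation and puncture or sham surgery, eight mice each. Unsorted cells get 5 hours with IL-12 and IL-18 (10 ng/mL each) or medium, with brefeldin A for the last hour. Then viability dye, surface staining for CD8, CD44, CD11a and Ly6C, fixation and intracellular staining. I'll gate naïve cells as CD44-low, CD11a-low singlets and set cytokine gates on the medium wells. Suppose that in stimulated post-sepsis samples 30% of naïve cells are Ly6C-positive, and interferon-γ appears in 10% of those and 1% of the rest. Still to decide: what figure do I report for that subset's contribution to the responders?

Report that Ly6C-positive cells make up about 81% of the interferon-γ-positive naïve CD8 cells. Per 100 naïve cells, they supply 30 × 0.10 = 3 responders and the rest supply 70 × 0.01 = 0.7, giving 3/3.7.

Ly6C is stained after stimulation, so could responders have acquired it in the well? Substantial cytokine-driven induction generally takes longer than five hours, and creating a tenfold difference in response rate would need rapid conversion concentrated in the responders. That is unlikely, so the subset assignment is reasonable.

I'll calculate the share for each mouse and report the group mean and spread, alongside the subset's 30% share of the naïve pool.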